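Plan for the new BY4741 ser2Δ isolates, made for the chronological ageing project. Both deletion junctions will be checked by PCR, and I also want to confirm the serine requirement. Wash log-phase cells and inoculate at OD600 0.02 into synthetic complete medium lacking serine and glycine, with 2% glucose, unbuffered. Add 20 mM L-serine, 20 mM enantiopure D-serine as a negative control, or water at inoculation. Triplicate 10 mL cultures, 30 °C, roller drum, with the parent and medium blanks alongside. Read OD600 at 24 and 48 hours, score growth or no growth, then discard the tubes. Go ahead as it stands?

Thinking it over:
Before I set this up, could anything feed a true ser2Δ strain well enough to blur the score? One OD unit is roughly 0.4 g of dry cells per litre, and serine must also supply glycine, one-carbon units and lipids here, so I need something like 0.3 mM for each unit of growth. The 20 mM supplement is ample. Internal stores in washed cells might allow a doubling or two, taking me from 0.02 to 0.08, which I could hardly confuse with a grown culture.

The D-serine deserves a thought, because at 20 mM a small fraction of the wrong isomer becomes a real concentration. But mine is enantiopure, and even 0.1% L-serine would provide only 20 µM, worth less than 0.1 OD. Reaching an OD of 1 would take conversion of over one percent. Spontaneous racemisation at 30 °C, in medium that starts acidic and stays so, will fall far short of that in two days. These tubes are discarded at 48 hours, so the weeks involved in the ageing experiments don't apply.

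Yeast can also make glycine from glyoxylate through Agx1, and serine from that glycine, bypassing Ser2. That route matters on ethanol or acetate, but 2% glucose represses it, and a stalled inoculum this thin will barely dent the sugar. Leaving out glycine closes the other obvious entrance. Any slow leak through nonspecific phosphatases should still leave a wide gap from the supplemented cultures, which need only seven or eight doublings to become dense.

Could D-serine inhibit growth, making that tube negative for a second reason? It might, but the parent alongside would reveal that, and my evidence for the requirement comes from water against L-serine anyway. The junction PCRs independently establish which gene is missing.

I'm confident that none of these comes close to turning a negative into a positive. I'll run it as written, expecting the isolates to grow densely with L-serine and stay nearly clear in the other two conditions.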